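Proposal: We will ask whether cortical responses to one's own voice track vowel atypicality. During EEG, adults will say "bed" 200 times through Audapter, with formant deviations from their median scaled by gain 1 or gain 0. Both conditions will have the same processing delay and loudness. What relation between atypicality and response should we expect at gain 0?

Review: Delay could alter these responses, but it is matched. My concern is that a setting is being trusted as a true zero. Things nominally switched off often keep some activity, which a sensitive readout reveals. An overexpressed adrenergic receptor with an "uncoupling" mutation still gives a substantial calcium response, probably through amplification.

Here, atypical utterances may still sound atypical. The relation could therefore survive and be wrongly credited to a non-auditory source.

On limited evidence, Audapter's gain 0 leaves about half the measured deviation, probably because estimation and filtering errors rival the small natural differences. Please record microphone and headphone audio in a pilot and track both independently offline. For each speaker, divide mean heard distance from the median by mean produced distance. Analyse EEG against measured heard deviation, and call the condition partial attenuation unless that deviation proves negligible.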